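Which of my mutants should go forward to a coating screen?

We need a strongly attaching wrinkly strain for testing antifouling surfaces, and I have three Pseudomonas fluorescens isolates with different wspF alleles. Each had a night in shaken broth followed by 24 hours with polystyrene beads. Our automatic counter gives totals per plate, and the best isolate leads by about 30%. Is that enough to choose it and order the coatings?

Choosing now could give you the isolate with fewer wrinkly cells on its beads. Your counter adds all colonies together, yet a wspF culture can be a quarter or a third smooth by the end of that schedule. Variants that stop paying for excess matrix, most likely through suppressors, multiply in broth and are recovered from beads as well. A smooth share of one quarter makes the total a third higher than the wrinkly count, enough to explain your entire lead. Little is known about how this varies among alleles, so measure all three.

If you kept plate images, rescore them by shape today. Then confirm the ranking:

1. Found three or more overnights per isolate, each from its own wrinkly colony, and skip any subculturing.
2. Break up clumps before sampling. A 10-second sonication at 30% amplitude is a first setting to tune against aggregation and viability.
3. Spread dilutions of every overnight to establish how much is already smooth.
4. Make 1:100 dilutions in two-bead tubes and give them 24 hours of shaking at 28°C.
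5. Vortex one bead, verify dispersal, and plate. Classify colonies by eye beside the ancestor grown for the same time.
6. Treat the remaining bead with 0.1% crystal violet for 15 minutes, wash it three times, extract with 95% ethanol, and measure at 590 nm. This reflects both types and may disagree with the counts.
7. Convert each type to colony-forming units per bead using count × dilution factor × recovery volume / plated volume. Tabulate totals, wrinkly counts, and the smooth proportion of each inoculum and harvest.
8. Restreak smooth colonies to see whether they stay smooth. If contamination worries you, sequence wspF, since suppressors keep the original mutation while ancestral contaminants and true revertants lack it.

Favor an isolate with high wrinkly counts and a consistently low smooth proportion. Keep scoring both ends during the screen, because a shifting mixture could pass for a coating effect.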